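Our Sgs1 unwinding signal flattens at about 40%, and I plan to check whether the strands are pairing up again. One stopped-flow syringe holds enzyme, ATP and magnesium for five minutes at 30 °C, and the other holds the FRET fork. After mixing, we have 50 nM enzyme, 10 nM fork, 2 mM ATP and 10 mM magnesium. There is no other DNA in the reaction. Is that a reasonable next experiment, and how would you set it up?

Yes, test reannealing next. Mixing order can depress a plateau when a helicase waits on DNA without nucleotide and is then started with ATP. Your enzyme already incubates with ATP and magnesium and meets the fork last, so that explanation does not apply.

Begin by mixing the two separate labeled strands at 10 nM each in reaction buffer and following FRET. If they pair on the timescale of your unwinding trace, reannealing can compete. Repeat with enzyme but no ATP, since the protein may speed pairing.

Then titrate an unlabeled capture strand into the unwinding reaction, starting near a tenfold excess over fork. Make it complementary to the duplex region of one strand, and confirm that it leaves the signal unchanged without enzyme. A higher plateau supports reannealing. A lower one may mean that the added strand is trapping helicase, so try several concentrations.

If reannealing looks minor, repeat the reaction in a cuvette and add fresh enzyme or fresh ATP at the plateau, separately, to test for inactivation and depletion.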